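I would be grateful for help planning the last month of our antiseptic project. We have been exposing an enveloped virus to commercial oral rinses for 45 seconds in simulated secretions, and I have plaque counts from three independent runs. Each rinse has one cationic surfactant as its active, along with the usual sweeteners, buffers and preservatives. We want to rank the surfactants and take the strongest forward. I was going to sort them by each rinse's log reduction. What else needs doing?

Spend the month testing the pure surfactants, with and without their excipients. Your present ranking describes the rinses, and it could eliminate your best compound because something in its bottle holds it back. Benzoate does this to cetylpyridinium chloride (CPC), and the loss can be enough to put an otherwise effective active below the 4 log10 virucidal standard.

First, go through every label and flag aromatic or hydrophobic anions, paying attention to preservatives. Ask the makers for amounts and compare them with the active in molar terms: mM = 10,000 × percent (w/v) / molecular weight.

Second, and most importantly, make a solution of each surfactant at its product concentration. Run it beside the rinse, the surfactant plus each flagged ingredient and, if obtainable, the base without surfactant. Give them all the same pH, secretions and 45 seconds.

Third, stop the reactions quickly with size-exclusion spin columns. Check how much virus you recover and whether the eluates harm your cells, since these set the range you can read for each mixture.

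Fourth, process controls identically and take log10(control titer / treated titer). A drop on adding an ingredient that exceeds your replicate variation indicates antagonism. Two treatments that both leave no plaques may still differ, so dilute them or cut the time and repeat.

Fifth, see whether each rebuilt mixture performs like its rinse. If it does not, look for another interaction or verify the active's concentration.

Rank the compounds using the surfactant-only results, with concentrations stated. If time runs out, publish a ranking of formulations and say that any CPC rinse with benzoate probably undersells CPC. Do not adjust the numbers by a fixed amount. Support for the benzoate effect is narrow, covering one strain in vitro, so your own mixtures must settle the cause. Persistence in the mouth would be a separate clinical question.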